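An assay running near its ceiling compresses real differences into apparent sameness. Two things I have read make the point.

Variants of the protein APC are ranked by how well they promote ubiquitin tagging of β-catenin. With kinases at full strength, so much gets tagged without APC that the variants look alike. Partly inhibiting the kinase GSK3 spreads them apart.

Imprinted electrode coatings, meanwhile, should pass less current once their cavities fill. With a fast probe, filled and empty coatings read much the same, probably partly because electrons cross too readily. A probe that the empty coating still hinders distinguishes them.

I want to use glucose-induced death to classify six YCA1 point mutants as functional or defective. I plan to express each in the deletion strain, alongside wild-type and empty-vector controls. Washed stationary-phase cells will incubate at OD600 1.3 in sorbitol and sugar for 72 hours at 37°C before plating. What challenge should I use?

My classification depends on the gap between having a component and lacking it, and overdriving a system can close that gap. Glucose is my kinase activity or probe speed, and empty vector is my no-APC tube. If those cells die fully anyway, every broken allele will pass as functional.

The mechanisms needn't match, and the analogies can't give me a dose. In yeast, I needn't sacrifice any killing: it plateaus near 10 mM, where losing YCA1 gives almost three logs of protection. The customary 110 mM hides that protection, possibly by bypassing the pathway.

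Those numbers describe one background, so I will titrate my wild-type control at 0, 2, 4, 6, 8, 10, 20 and 110 mM. I will take the lowest fully killing dose, check that colonies remain countable, and confirm that empty-vector cells survive better. Then I will score all six alleles there, comparing with 110 mM before calling any residue dispensable.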